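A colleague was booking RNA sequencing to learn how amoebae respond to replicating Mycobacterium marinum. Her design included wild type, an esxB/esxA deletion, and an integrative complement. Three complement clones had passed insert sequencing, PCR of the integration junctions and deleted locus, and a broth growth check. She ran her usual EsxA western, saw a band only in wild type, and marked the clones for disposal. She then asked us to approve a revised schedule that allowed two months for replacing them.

The delay is not yet justified, and the clones should stay in the freezer. Her schedule assumes that a strain needs visible EsxA to replicate in amoebae. However, an integrative complement can grow about as well as wild type while its EsxA lane stays blank. Very little protein seems to be enough, so replacements could be equally functional and fail the same screen.

She should commit to testing and reporting all three clones. Each should go into at least three independent infections beside wild type and the deletion, with similar starting loads and bacterial fluorescence followed for about 72 hours at 25°C. Using fold changes at a time fixed beforehand, she can calculate rescue as (complement − mutant)/(wild type − mutant). Values reproducibly above zero and approaching one qualify a clone as a growth control for the sequencing experiment.

That pilot matters because direct evidence for rescue without a band is sparse. If she later attributes host transcripts to vacuole damage or secretion, she must measure those separately, since restored growth does not establish either.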